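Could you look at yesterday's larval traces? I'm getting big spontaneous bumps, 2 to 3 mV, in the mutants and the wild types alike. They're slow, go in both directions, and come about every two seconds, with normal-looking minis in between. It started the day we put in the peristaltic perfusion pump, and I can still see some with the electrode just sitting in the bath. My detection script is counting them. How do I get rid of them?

I can't see the traces here, but that is almost certainly pump artefact, since it started with the pump and persists outside the muscle. Switch the pump off with the electrode in the bath, then change its speed. The bumps should vanish, then return at a new interval.

The likeliest cause is static from the rollers travelling along the saline. Put a drip chamber in the inflow, break the outflow too if it is pumped, and ground the pump chassis. If necessary, add a short grounded stainless steel tube in the line near the bath.

If the meniscus visibly pulses, the flow is disturbing the electrode or reference. Add a trapped air pulse damper, slow to about 1 ml/min, and keep a freshly chlorided reference well submerged, away from the outlet. Failing that, use gravity feed or stop the pump while recording. A static HL3 bath is fine for short larval recordings.

For yesterday's data, mask the bumps in both directions, discard minis within those windows, and subtract that time when calculating frequency. Add a template or rise time limit taken from clean minis, and use identical settings for both genotypes. Avoid heavy high-pass filtering, which distorts minis. Run the script on a bath-only trace, where it should find essentially nothing, and reanalyse everything since the pump arrived.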